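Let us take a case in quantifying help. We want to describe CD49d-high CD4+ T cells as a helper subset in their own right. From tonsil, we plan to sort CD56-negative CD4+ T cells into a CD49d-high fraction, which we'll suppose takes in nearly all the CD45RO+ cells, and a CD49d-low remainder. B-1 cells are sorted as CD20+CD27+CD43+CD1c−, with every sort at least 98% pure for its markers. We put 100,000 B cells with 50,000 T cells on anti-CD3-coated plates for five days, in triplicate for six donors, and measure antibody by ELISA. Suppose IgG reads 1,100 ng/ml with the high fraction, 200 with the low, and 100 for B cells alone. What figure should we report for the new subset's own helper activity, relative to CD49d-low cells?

Subtracting the B-cell background gives 1,000 ng/ml with the high fraction and 100 with the low, a tenfold difference, or 5.5-fold before subtraction. Attributing that ratio to a new subset requires the fractions to be otherwise comparable in their ability to help.

They are not comparable, because the high fraction takes nearly all the CD45RO+ cells and leaves an essentially naive remainder. Memory T cells help B cells far better than naive cells over five days on anti-CD3, whatever their CD49d level. Equal cell numbers and background subtraction do not cancel this difference.

In tonsil, the memory compartment is also rich in follicular helper T cells, which are CD45RO+ and so, on the stated assumption, fall almost entirely in the high gate. At a rough 30–50% of memory cells, they would contribute 15,000–25,000 established helpers to each high well and very few to each low well. That could plausibly account for the entire 900 ng/ml gap. A purity of 98% offers no protection, since these cells satisfy the sorting criteria.

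No figure for the new subset's own activity can therefore be derived from this design. The reportable result is that the bulk CD49d-high, memory-rich fraction supported tenfold more IgG above background than the largely naive CD49d-low fraction, most likely owing substantially to follicular and other memory helpers. To isolate a distinct contribution, sort CD45RO+ cells by CXCR5 and PD-1, then compare equal numbers of higher and lower CD49d expressers within the CXCR5-negative memory population, with follicular helpers and naive cells as references. Because few memory cells fall in the present low gate, this will probably mean taking the upper and lower ends of their CD49d distribution. The background-subtracted ratio from that matched comparison is the figure to report, and it could be close to one.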